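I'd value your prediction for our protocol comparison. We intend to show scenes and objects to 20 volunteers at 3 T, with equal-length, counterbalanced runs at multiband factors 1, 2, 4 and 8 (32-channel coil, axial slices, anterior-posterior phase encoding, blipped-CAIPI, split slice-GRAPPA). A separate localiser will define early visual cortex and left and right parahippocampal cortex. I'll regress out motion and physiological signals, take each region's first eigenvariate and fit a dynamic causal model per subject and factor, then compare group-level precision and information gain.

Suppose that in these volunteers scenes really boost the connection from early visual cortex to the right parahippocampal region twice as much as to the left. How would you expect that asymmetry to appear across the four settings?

I first wonder what slice unfolding does besides separating slices, since it could leak visual signal into a parahippocampal region and mimic coupling. With axial slices, blipped-CAIPI shifts aliases anteroposteriorly while preserving left-right position, so largely medial early visual voxels should have limited overlap with the more lateral parahippocampal ones. Split slice-GRAPPA also suppresses leakage. Erasing a twofold asymmetry would need substantial, lopsided contamination of a regional eigenvariate, which I think unlikely.

Acceleration also costs signal, through reduced T1 recovery and amplified reconstruction noise, particularly deep in the head at factor 8. Eigenvariates average some of that away, and faster sampling helps physiological correction, but extra samples of a slow haemodynamic response bring diminishing returns. Noisier data pull estimates towards their priors, although that, like nuisance regression, should affect both hemispheres similarly.

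I therefore expect stronger scene modulation on the right at all four settings, at roughly two to one, with confidence varying more than the ratio. My best guess is that precision and information gain peak at factor 2 or 4, with factor 8 giving wider intervals and perhaps a somewhat shrunken difference in the same direction.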